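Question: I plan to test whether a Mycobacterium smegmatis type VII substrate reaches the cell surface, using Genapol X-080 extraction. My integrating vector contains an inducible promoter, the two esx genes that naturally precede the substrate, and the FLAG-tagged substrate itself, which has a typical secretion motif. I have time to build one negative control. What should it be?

Best answer: Whatever you build will stand for the complete absence of a process, so ask how thoroughly it stops that process. Disabling something can end its most obvious output while another continues. In MRI rooms, switched-off lights can still produce radio interference, probably because their power supplies remain energised. Darkness is no proof of electrical quiet.

Your equivalent of the light switch is a motif point mutation, and an empty supernatant is the darkness. If the mutant still reaches the detergent-extractable layer, your baseline will be high and you may wrongly decide that the protein stays inside.

In M. marinum, replacing the motif tyrosine can eliminate release without diminishing the Genapol signal, whereas deleting the accompanying esx pair removes both. This rests on one substrate and has no established mechanism, so in your species it is a suspicion to test.

Spend your one construct on deleting both esx genes, sparing the promoter and the substrate's ribosome-binding site, motif and tag. Blot cells, medium, extract and extracted pellet, with lysis and surface markers. A valid control should make the substrate but show none in medium or extract. If an extract band persists, consider chromosomal esx copies or nonspecific extraction, and test a mutant of the responsible secretion system.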